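Where does a signal go when a model has no place for it? In brain spectroscopy, the messenger chemical GABA overlaps with large molecules. Omit those from the fit and the GABA component can spread, probably taking in their contribution and overstating GABA, although the match looks tidy. Generally, whatever may vary inherits the errors of whatever may not.

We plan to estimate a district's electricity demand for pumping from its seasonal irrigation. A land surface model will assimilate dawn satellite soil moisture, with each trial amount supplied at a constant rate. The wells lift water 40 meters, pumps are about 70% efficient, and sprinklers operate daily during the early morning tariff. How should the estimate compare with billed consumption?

A constant rate leaves no place for the effects of pulsed watering, just as the spectral fit leaves none for large molecules. Water volume is the component that can swell, and calculated energy swells in proportion.

Expect good weekly agreement, but a total that may be about half again too high. Pulses can give wetter modeled soil across the season than the same water supplied continuously, and a mere 0.01 cm³/cm³ can move retrieved irrigation by 20% or more. This has not held uniformly between labs, so establish it locally.

1. Compare mean dawn moisture for equal water under constant and tariff-hour delivery.
2. Vary the total to translate that difference into water and energy.
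3. Confine every particle's irrigation to the actual pumping hours.
4. Verify the seasonal total against a synthetic truth, however good the correlation.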